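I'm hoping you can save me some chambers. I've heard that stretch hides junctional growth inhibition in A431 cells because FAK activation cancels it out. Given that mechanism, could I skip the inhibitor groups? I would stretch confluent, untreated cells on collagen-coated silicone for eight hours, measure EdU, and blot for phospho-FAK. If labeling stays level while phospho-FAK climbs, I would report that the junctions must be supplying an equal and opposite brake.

The usual comparison of untreated stretched and static cells can't distinguish opposing effects from no effect, and adding a blot doesn't repair that. FAK offsetting the junctions is the probable explanation, but it isn't established, and phosphorylation doesn't tell you how much proliferation FAK adds. What has been seen in A431 is a junction-dependent drop when stretch is combined with a FAK inhibitor. Results on that are mixed across labs, so look for it directly in your cultures.

Keep four groups: static and stretched, each with vehicle or 10 µM PF-573228. Pretreat for two hours and continue dosing through six hours of 20% uniaxial stretch and another two with 10 µM EdU. Use your blot to show that the drug abolishes the Tyr925 increase.

Normalize each stretched EdU fraction to its static partner. If the inhibitor gives the lower ratio, block FAK by another route to test whether the compound merely made cells vulnerable to stretch. To save chambers, work in stages. Run these four groups first, then spend the remainder on static and stretched α-catenin and control knockdowns under the same inhibition.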